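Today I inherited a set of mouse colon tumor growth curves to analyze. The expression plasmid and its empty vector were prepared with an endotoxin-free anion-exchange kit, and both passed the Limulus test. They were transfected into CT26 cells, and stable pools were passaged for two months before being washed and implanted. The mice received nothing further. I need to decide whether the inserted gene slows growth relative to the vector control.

Does plasmid purity matter here? When kit-purified DNA is repeatedly injected into tumors, bacterial immunostimulants that the Limulus test misses can slow growth, and Triton X-114 extraction is a sensible precaution. These mice received only washed cells, two months after transfection. Anything carried over from the preparation was diluted away long before implantation, so repurifying would add nothing. I'll analyze as usual, fitting log tumor volume over time with a mixed model and comparing the gene-expressing pools against the empty-vector pools.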